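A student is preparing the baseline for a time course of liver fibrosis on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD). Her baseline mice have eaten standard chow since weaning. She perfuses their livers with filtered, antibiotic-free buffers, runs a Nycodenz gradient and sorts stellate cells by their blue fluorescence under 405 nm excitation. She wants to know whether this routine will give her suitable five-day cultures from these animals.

**1. When would this routine fall short?**

It can fail after about 9–15 weeks of CDAHFD. Gut bacteria have probably reached the liver by then, so cultures can be contaminated despite filtered solutions, and every buffer from digestion onward needs antibiotics. Such livers also yield fragile, droplet-rich cells that appear to be stellate cells and fluoresce green as well as blue. A blue gate alone may mix them with quiescent cells.

**2. Which fact decides whether she needs to change anything?**

Her mice have eaten only chow. Although they belong to a CDAHFD project, they have none of the dietary injury behind either problem. Ordinary aseptic technique should keep the preparation clean, and the blue gate is appropriate for their quiescent stellate cells.

**3. How should she proceed?**

She should perfuse with EGTA, digest at her normal enzyme concentrations and run the gradient with her existing buffers. She should then sort the blue cells, count the live ones by hand and plate them that day, inspecting the wells daily as usual.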